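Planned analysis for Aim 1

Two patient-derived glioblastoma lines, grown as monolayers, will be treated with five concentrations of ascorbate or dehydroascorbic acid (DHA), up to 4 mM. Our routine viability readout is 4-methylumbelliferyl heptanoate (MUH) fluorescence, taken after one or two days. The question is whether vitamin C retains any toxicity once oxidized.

MUH can stay almost flat under DHA while cell protein drops by up to about half, even when both measures agree for ascorbate. We will therefore fix every well directly after its MUH reading, stain it with sulforhodamine B (SRB), and count cells in sister wells. Each assay will be presented as 100 × (treated − blank) / (untreated − blank). Because few lines have been examined, ours will be assessed separately. Declining SRB and counts will establish DHA as active, whatever MUH shows. A flat MUH curve alone will never be reported as nontoxicity.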